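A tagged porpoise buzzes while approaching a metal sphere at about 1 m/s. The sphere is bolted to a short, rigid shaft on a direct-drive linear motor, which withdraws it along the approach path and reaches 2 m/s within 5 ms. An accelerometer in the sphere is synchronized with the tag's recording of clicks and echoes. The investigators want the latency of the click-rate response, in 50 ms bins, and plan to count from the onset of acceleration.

The rigid shaft means that the sphere's first acceleration is already movement away from the animal.

Let a be acceleration onset, e the time echo range reverses, and r the response time. Then r − a = (r − e) + (e − a). The last term consists of any time spent moving without translating, plus the time needed to match the porpoise's speed.

On a slack line, that term can reach about 100 ms, because tightening and rotation excite the sensor while leaving the echo almost unchanged. Time zero must then come from the apex of the V in the echogram's range trace.

Here there is nothing to tighten, and the sphere cannot swivel, so the first contribution vanishes. The sphere passes 1 m/s in under 5 ms, which bounds the second. Therefore e − a is below 5 ms, negligible against 50 ms bins.

The investigators should proceed as planned. They can align trials on acceleration onset, compute the proportion of click-interval changes that are positive in each bin, and report the first bin after onset that exceeds chance.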